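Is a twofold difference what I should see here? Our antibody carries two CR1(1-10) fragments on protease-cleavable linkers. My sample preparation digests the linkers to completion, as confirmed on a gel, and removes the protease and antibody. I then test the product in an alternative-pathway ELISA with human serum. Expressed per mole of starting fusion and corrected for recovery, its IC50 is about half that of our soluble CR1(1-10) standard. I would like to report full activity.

Yes, that supports full activity of the released fragments. When two CR1 units remain joined to one antibody, alternative-pathway potency can reach roughly 6-12 times that of the monomer, probably because they engage clustered C3b together. Your digestion separates them before they meet serum, so each mole of starting fusion simply supplies two moles of independent monomer. Divide the standard's IC50 by your sample's IC50, then divide by two for activity per fragment. Your value is about one, which you can report as approximately 100%.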